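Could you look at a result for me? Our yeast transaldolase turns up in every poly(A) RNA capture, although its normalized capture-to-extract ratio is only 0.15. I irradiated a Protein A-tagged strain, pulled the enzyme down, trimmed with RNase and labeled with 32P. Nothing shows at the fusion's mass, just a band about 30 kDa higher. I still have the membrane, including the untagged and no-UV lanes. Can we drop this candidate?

Keep it for now, because a minor form could be doing the binding. Probe that membrane for the tag, including long exposures, and look for a species exactly beneath the upper radioactive band. Its label should require UV, and both signals should be missing from untagged cells. Divide each species' background-subtracted radioactivity by its own unsaturated tag signal.

Before reporting a subpopulation, exclude cleavage by varying lysate incubation and protease inhibitors, especially if faster bands emerge. Presence without UV doesn't establish presence in cells. Your blank main band may also hold RNA that labels poorly.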